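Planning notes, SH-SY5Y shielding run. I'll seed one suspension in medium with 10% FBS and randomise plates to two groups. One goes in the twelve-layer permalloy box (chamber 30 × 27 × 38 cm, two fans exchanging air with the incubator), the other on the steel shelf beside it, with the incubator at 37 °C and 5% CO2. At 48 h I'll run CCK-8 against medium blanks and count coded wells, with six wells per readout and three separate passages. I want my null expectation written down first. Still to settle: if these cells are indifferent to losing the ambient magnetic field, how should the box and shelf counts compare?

Your counts respond to how many cells attached, divided and survived, while CCK-8 responds to their total capacity to reduce the dye, which is cell number multiplied by activity per cell. Medium blanks remove the background colour, and the counts will show whether an absorbance difference reflects more cells or altered metabolism. Neither readout senses the field directly, so with indifferent cells, a gap would need some other difference between the two positions.

The obvious candidate is that the box holds its own temperature, CO2 level or humidity. However, the chamber is only about 31 litres, and two small fans moving a few litres per second, as a rough estimate, would replace its air several times a minute. The box has no meaningful source or sink of CO2 or water, so both should track the incubator. Fan motors do produce heat, but a watt or two in that airflow amounts to a few tenths of a degree at most. Over the roughly one to two doublings you can expect in 48 hours, that might shift counts by a few percent. A 10 to 20% gap would probably need a sustained offset of around a degree or more, which is unlikely in a ventilated box that has already warmed up. A temperature logger at each position would document this.

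The steel shelf and nearby permalloy can also distort the field your controls experience. That is worth measuring to describe the exposure, but it cannot change the null, since indifferent cells would grow equally at either field strength.

Write down that box and shelf counts should be the same within experimental scatter, with a ratio of about 1.0 and no consistent direction across the three passages. Blank-corrected CCK-8 should also give a ratio of about 1.0. Your design is suitable for testing that expectation.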